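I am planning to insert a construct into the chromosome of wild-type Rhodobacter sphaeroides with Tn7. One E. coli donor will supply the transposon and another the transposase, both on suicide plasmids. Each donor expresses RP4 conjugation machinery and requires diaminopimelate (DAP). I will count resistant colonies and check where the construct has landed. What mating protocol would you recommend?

Grow a fourth culture: a DAP-requiring E. coli helper carrying the RP4 transfer plasmid pEVS104. It looks redundant, but your three strains alone can produce empty plates, as established in one wild-type R. sphaeroides background. The helper recovers integrants, although nobody knows why.

Start from these conditions, which work in Novosphingobium aromaticivorans:

1. Grow the E. coli with 300 µM DAP, and adjust all four cultures to OD600 3.
2. Combine 1 mL recipient, 200 µL transposase donor, 400 µL transposon donor and 400 µL helper.
3. Pellet at 4,000 × g, spot on antibiotic-free DAP agar and incubate for 4 hours at 30°C.
4. Resuspend in 1 mL, select for the transposon without DAP and verify colonies by junction PCR.

If few appear, establish the replicating tnsABCD plasmid pTNS++ in the recipient, grow it with 25 µg/mL spectinomycin and mate in the transposon. That substantially outperforms the three-strain mating, though not necessarily the helper version, and the plasmid must be cured afterward. Begin with the helper, since it costs only one culture.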